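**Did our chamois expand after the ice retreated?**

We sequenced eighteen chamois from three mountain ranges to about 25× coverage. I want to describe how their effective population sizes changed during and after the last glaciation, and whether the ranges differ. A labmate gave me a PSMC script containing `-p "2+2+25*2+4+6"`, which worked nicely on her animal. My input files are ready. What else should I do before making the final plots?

**Best answer**

Let the interval pattern vary by animal. Your labmate's script divides the first time interval, a common remedy for a false recent peak. That same division can put a false peak into a genome that had none, and two chamois may respond in opposite ways. A likely explanation is that a merged interval forces one size onto a changing history, while smaller intervals each have less information. You could mistake the result for a postglacial expansion in one range.

1. Run all eighteen genomes with `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, leaving everything else fixed. Do not drop the first. If splitting causes a peak, the other two may agree and both be wrong.

2. Plot each animal's three curves together. A lone recent step that towers over its neighbors but vanishes in any run is probably an artifact.

3. Choose each animal's least spiky run. You can score a step as its Ne divided by the Ne of its higher neighbor, although no cutoff has been validated. Keep the unsplit run when all are clean. Neither broad rises nor your expectations about the ice should influence the choice.

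4. Verify that the older portions match across patterns and that the chosen curves are similar within each range. Bootstrap each animal under its chosen pattern.

5. Mark a period as unresolved if an isolated spike survives all three runs. Discuss growth, structure or admixture only for features that cover several intervals and withstand the comparison.

6. Publish the rule and each animal's pattern, with the other runs in a supplement. Confirm any recent difference between animals under a shared pattern too.

Support for this approach is limited, and the smoothest curve need not be true, so cross-check the younger portion with SMC++. No pattern rescues roughly the last thousand generations.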